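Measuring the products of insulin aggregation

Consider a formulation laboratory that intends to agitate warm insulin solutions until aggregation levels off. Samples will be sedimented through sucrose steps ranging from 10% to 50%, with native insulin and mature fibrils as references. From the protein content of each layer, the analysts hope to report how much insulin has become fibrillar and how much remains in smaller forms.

A band forms wherever particles have arrived when the rotor stops. Their travel depends on size, shape and density, so different species can finish together. Oligomers of γ-synuclein I38/E110 formed at pH 7.5 in low salt, for example, share the 50% layer with fibrils, although a short spin in buffer leaves them suspended.

From a gradient alone, the analysts could safely write that protein "sedimented with the fibril reference and may include oligomers". Calling it all fibril would overreach, as would asserting that insulin behaves like synuclein.

They should measure the share of each sample that pellets in buffer at 100,000g in 30 minutes. For one sample, they should also run the fresh supernatant beside unspun material on matching gradients (113,000g, 4 hours), verifying recovery. Supernatant protein at 50% earns the name oligomer only after negative-stain electron microscopy, and any fibril fragments call for revalidating the short spin.

Direct gradients are acceptable if that supernatant leaves the bottom layer clear. Otherwise, the laboratory should quantify the pellet first for every sample and immediately fractionate what remains.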